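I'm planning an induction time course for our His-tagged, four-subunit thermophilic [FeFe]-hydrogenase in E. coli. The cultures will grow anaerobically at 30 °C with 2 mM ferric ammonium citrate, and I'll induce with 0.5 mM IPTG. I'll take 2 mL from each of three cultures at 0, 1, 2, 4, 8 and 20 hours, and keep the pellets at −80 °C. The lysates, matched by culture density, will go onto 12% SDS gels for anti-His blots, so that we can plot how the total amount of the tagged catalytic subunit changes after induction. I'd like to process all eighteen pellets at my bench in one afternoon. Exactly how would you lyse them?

Since you want the total amount of the subunit, the obvious choice is to heat whole cells in SDS sample buffer. Sonicating or using a mild detergent and then clearing the lysate would discard any inclusion bodies, so a change in solubility could look like a change in expression.

Would oxygen matter? It destroys hydrogenase activity, but your blot detects a tag on the denatured chain, so you can work in air. Could a thermophilic complex resist unfolding? It might at room temperature, but it is unlikely to survive near-boiling SDS with reductant. Iron from the medium should mostly leave with the supernatant, and you have no metal-affinity step for it to disturb. Released DNA can make loading uneven, but keeping the suspension dilute and heating it thoroughly usually deals with that.

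I would therefore lyse directly in 1× Laemmli buffer containing 62.5 mM Tris-HCl at pH 6.8, 2% SDS, 10% glycerol, a trace of bromophenol blue and fresh 100 mM DTT. Use 100 µL for each OD600 unit of cells, meaning the culture's OD multiplied by the millilitres harvested. For example, 2 mL at OD 0.8 needs 2 × 0.8 × 100 = 160 µL.

Add the buffer straight to the frozen pellets, resuspend completely and promptly heat at 95 °C for ten minutes with the caps secured. Cool to room temperature, vortex hard for thirty seconds and spin for a few seconds to collect the condensation. Mix and load 10 µL per lane, without a clearing spin. If a sample is still stringy, shear it through a fine needle before loading.

I am confident that this will recover soluble and aggregated subunit well enough for your time course, and all eighteen tubes should take about an hour.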